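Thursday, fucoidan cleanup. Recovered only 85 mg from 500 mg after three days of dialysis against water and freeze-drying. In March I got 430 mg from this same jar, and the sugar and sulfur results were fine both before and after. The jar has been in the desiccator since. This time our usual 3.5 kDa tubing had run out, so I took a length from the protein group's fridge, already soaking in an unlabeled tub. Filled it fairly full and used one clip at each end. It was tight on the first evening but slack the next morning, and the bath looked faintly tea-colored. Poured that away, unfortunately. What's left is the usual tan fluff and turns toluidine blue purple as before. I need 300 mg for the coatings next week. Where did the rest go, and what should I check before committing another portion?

Most likely it leaked into the bath I poured away. Fucoidan draws in water, so an overfilled bag going from tight to slack, with color outside, points to a slipped clip or split. The other candidate is a much larger cutoff or degraded tubing. March's 86% recovery makes the jar an unlikely culprit.

Before committing more, I'll do the following:

1. Ask the protein group what the tubing was. If I still have the bag, I'll fill it with water, clip it and squeeze to look for leaks.
2. Get fresh, labeled 3.5 kDa tubing, rinse it and leak-test it. I'll fill it only a third to half full, expel the air and double-clip each end.
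3. Run 25 mg overnight in a small bath, then test the bath with toluidine blue against water and dilute fucoidan controls. If the bath stays negative, I'll scale up. If an intact bag lets it through, I'll try 1 kDa.

At March's yield, 350 mg barely gives 300 mg, so I'll split 450 mg between two bags in separate beakers, at about 10 mg/mL. I'll keep every bath until the product is weighed, since leaked material can be concentrated and redialyzed. Starting by Monday leaves time for drying.

The 85 mg stays separate as a reserve, because the stain shows sulfated polymer but can't exclude contamination from that tub.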